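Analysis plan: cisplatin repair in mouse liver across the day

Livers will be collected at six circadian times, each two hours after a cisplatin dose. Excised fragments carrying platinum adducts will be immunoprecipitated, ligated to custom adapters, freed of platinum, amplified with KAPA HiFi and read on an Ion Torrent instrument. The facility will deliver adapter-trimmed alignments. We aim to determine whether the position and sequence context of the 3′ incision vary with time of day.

Read ends will be screened before time points are compared. On any sequencer, PCR mispriming on adapter-like insert bases can admit unligated fragments, which trimming shortens, creating false cuts and a downstream motif.

For each library and read length, we will calculate how often the three strand-oriented genomic bases beyond the 3′ end match our custom adapter's first three, divided by the product of their background frequencies. If enrichment appears, strongest in short reads, we will exclude matching reads at all lengths and matching background sites. Otherwise, no filter will be applied.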